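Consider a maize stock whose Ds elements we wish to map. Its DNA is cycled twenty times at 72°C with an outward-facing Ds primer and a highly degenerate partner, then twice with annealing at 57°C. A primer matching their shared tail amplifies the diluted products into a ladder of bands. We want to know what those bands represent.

Stringent cycling copies T ends L times. If the partner primes with probability p, junctions scale as TLp. Background from N site pairs requires two such events, giving Np². Reamplification roughly preserves their ratio, TL/(Np).

Site counting omits p and so predicts the wrong winner. If N is 100 times TL, junctions still dominate for p well below 0.01. Therefore, allow only one to three permissive cycles, limiting background's opportunities, and read discrete bands as junctions.

Since p is unmeasured, confirm that neither first-round primer alone yields bands after reamplification.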